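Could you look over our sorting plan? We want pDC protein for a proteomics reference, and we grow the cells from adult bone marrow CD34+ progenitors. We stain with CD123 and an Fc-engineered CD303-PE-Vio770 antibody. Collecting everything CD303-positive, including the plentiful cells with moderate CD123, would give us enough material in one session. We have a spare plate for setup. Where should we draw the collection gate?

Use the spare plate to test human IgG combined with commercial blockers, and plan to collect only CD123-high cells that remain CD303-positive. Cells with moderate CD123 can stain nonspecifically, probably through the Fc receptor CD64, and could end up supplying most of your protein. A conventional block may change nothing, and a fluorescence-minus-one tube omits the very reagent that sticks. Fc engineering does not settle the matter, because cyanine tandem dyes can bind cells too.

1. Prepare aliquots with no blocker, your customary blocker, purified human IgG, TruStain FcX, and IgG with FcX. Add a sixth with IgG and a monocyte blocker, which suppresses dye binding. Your conjugate may well need this last pairing.
2. Begin with 2.5 µL of each blocker in a total of 50 µL, and titrate the IgG because stocks differ. Leave for 15 minutes at room temperature, then add the panel without washing.
3. Gate live, lineage-negative, CD11c-negative cells. Record CD303 intensity and percent positive for the high and intermediate CD123 populations separately.
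4. Adopt whichever condition leaves the least intermediate signal while preserving staining on the high cells.
5. If the intermediate signal disappears, label those cells CD303-negative and exclude them. If it remains, sort both subsets and double-negative cells, and compare their CLEC4C mRNA, which encodes CD303. Until checked, that signal is unverified.
6. Recalculate how much culture you need from the CD123-high CD303-positive count. If the intermediate staining is false, your present estimate is too large by roughly (high + intermediate)/high, potentially severalfold.

To check function, prime separate cells with IFN-β and IFN-γ for 24 hours, give CpG-A for 5–12 hours, and stain intracellular IFN-α. Expect a minority of high cells to respond, and hardly any intermediate cells.

This advice rests on limited cord blood evidence, so let your marrow pilot set the gate. Use unstimulated cells, since activation can lower CD123.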